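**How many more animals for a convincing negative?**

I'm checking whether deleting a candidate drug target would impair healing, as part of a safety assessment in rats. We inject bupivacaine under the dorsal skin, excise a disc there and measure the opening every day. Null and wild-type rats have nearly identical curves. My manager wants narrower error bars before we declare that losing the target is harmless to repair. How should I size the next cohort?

**Best answer:** Size it for four arms, because adding rats to this design could just sharpen a biased answer. Bupivacaine at the wound can hold back closure for days after the numbness ends. Normal animals may lose their lead over mutants, yet everything still heals on schedule. Findings vary among laboratories, and the masking evidence is narrow and comes from mice, so find out whether it happens in your rats.

1. Allocate each genotype randomly to saline or bupivacaine in the same sessions. Have your vet choose other pain relief for all arms, bearing in mind that it too may affect healing.
2. Calculate f(t) as area on day t divided by area on day 0. For each rat, sum [f(t) + f(t+1)]/2 for t = 0 to 4.
3. Estimate the null-minus-wild-type difference with saline, subtract that with drug, and give a confidence interval. Power this contrast using your pilot variance.
4. Look for slower wild types and a smaller genotype difference on the drug, which together point to masking.

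For now, the assessment should name bupivacaine and leave the target's role open.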